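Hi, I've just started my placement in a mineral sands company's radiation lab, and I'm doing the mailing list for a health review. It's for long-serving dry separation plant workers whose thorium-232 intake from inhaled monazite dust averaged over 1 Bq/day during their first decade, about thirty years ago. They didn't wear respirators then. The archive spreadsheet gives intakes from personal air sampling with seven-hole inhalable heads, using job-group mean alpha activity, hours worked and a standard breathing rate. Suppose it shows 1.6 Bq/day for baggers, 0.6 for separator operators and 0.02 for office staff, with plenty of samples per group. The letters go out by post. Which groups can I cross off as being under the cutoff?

We have very different margins to work with. Office staff would need a fiftyfold underestimate to reach the cutoff, whereas separator operators need only about 1.7-fold. Baggers are already over. In physical terms, 1 Bq of thorium-232 is about 0.25 mg of thorium, or roughly 4 mg of monazite, so the operators sit less than 2 mg of mineral a day below the line.

Could we be missing that much? The standard breathing rate might be off by a few tens of percent, and recorded hours probably by less, so neither is likely to close the gap alone. Gross alpha counts include thorium's decay products, but the conversion normally allows for those, and omitting it would overstate intake. Respirators need no correction because nobody wore them. Plenty of samples makes the means precise, though it leaves any shared collection bias untouched.

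That brings us to the sampling head. Monazite is dense, and mechanical handling raises coarse dust. Seven-hole heads tend to collect less of the coarsest inhalable material than a person breathes in, and whatever lodges on the cover or walls never reaches the counted filter. Large grains can also absorb some of their own alpha particles. Both effects push the estimate down, and a combined factor of two is plausible, although we cannot establish it from this spreadsheet. That would put operators at 1.2 Bq/day and office staff at just 0.04.

We are also selecting individuals using a group average. An operator regularly given dustier tasks could exceed 1 even if 0.6 were exactly right, and including that person costs us only a letter.

Cross off only the office staff, and write to both baggers and separator operators. I am very confident that office-only work was under the cutoff. The operators are not proven to be over it, but the risk that sampling understated their intake is too substantial to exclude them.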